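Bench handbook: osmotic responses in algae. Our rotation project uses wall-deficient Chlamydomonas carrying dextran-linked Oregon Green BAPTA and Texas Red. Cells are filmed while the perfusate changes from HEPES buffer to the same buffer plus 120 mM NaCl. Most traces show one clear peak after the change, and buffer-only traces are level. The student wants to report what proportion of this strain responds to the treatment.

Keep this strain and count its responders in the usual way. Wall deficiency is a concern when the medium is suddenly diluted, because such cells can remain silent while walled cells spike. This treatment adds salt, to which wall-deficient cells can respond readily, typically with a single spike.

1. Outline each cell body without its flagella, since flagellar calcium changes independently.
2. Divide green intensity by red to reduce the effects of movement and dye amount.
3. Smooth the ratio lightly and divide it by its fitted baseline, so that slow drift does not count as signal.
4. Mark rises above 3% that persist for at least two frames. This cutoff suits the small signals from these dyes, and the duration rule rejects isolated noisy frames.
5. Score the buffer-only recordings identically, because they show how often the rule fires without added salt.
6. Report responders divided by cells examined, with a binomial confidence interval. State the strain and NaCl concentration, since sensitivity to one stimulus does not predict sensitivity to another.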